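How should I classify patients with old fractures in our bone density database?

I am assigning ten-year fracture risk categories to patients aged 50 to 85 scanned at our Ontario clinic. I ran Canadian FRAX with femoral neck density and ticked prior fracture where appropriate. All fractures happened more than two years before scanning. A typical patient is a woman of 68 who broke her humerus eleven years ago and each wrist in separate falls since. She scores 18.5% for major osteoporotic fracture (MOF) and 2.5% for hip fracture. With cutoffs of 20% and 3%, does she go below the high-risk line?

Best answer: Multiply her MOF probability by 1.3 and her hip probability by 1.7 before you classify her. Assuming those were low-trauma falls, she comes to about 24% and 4.3%, above both cutoffs.

Ticking the box told FRAX that she had fractured, but not that it happened three times. Nor can the box distinguish a spine from a wrist. Adding bone density does not fill those gaps. A small count-based correction borrowed from another population would probably be insufficient too, and would overlook single vertebral fractures.

Work through the database this way.

1. Establish each person's number of separate, clinically diagnosed low-trauma fractures. Skull, neck, hand, ankle and foot fractures do not count. Tag clinical vertebral fractures.
2. Use the Canadian result with femoral neck density, making sure the box is ticked for everyone with a qualifying fracture.
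3. If the number is two or higher, use MOF × 1.3 and hip × 1.7. Hip or spine involvement is not required and adds no further multiplier.
4. If the only fracture is a clinical vertebral one, use MOF × 1.3 and leave hip alone.
5. Otherwise, accept both original values. That includes someone with one old hip fracture.
6. Apply your cutoffs, then repeat with the original values as a sensitivity analysis.

The support for these multipliers is internal validation in mostly female patients. The hip factor could plausibly lie anywhere from about 1.3 to just over 2, and people with exactly two fractures may have a smaller excess. If you have ten-year outcomes, divide observed cumulative incidence, with death as a competing risk, by the mean adjusted prediction in each history group. You want ratios close to one.

Do not assume the rule extends to other national models, FRAX without density, or silent vertebral fractures discovered on imaging. Future patients with a fracture in the preceding two years will need a separate adjustment for recency.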